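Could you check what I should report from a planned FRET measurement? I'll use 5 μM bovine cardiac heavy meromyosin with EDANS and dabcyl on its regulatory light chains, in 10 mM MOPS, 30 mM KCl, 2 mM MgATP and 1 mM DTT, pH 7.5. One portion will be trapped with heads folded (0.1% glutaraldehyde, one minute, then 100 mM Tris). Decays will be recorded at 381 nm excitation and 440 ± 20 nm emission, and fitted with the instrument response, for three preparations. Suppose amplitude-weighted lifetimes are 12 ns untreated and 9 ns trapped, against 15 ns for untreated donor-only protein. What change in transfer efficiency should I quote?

Let's put the arithmetic up first. Efficiency is one minus the ratio of the lifetimes with and without acceptor, so 12 against 15 ns gives 20%, and 9 against 15 ns gives 40%. That method was built for clean labelled molecules, where the donor is the only emitter and the reference differs only in lacking the acceptor. Our untreated protein reasonably meets those conditions. Does the trapped portion?

We have added roughly 10 mM glutaraldehyde to 5 μM protein, followed by a large excess of amine. Glutaraldehyde reacts with amines to form conjugated products that can absorb in the near ultraviolet and emit in the blue, typically with short lifetimes. Quenching with Tris doesn't remove them. Meanwhile, EDANS is a weak absorber peaking near 336 nm, and we excite it on its tail at 381 nm, so modest background can compete.

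How much would we need? Taking a rough background lifetime of 2 ns, a 30% amplitude share gives 0.7 × 12 + 0.3 × 2 = 9 ns. That is only about 7% of the photons, yet it reproduces the entire shift with no change in transfer. Such a background is quite plausible here, and fitting the instrument response won't remove it. Crosslinking could also change the donor's own lifetime, which our untreated reference would miss.

So we can quote about 20% for untreated protein, but we shouldn't yet quote a 20 percentage point increase, which is likely to overstate any real change. We need donor-only and unlabelled protein taken through the identical glutaraldehyde and Tris treatment and read after the same delay. We subtract the unlabelled decay, at matched concentration and acquisition settings, from both treated decays and refit. Trapped efficiency is then one minus the corrected donor-acceptor lifetime over the corrected treated donor-only lifetime, and we report its difference from 20%.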